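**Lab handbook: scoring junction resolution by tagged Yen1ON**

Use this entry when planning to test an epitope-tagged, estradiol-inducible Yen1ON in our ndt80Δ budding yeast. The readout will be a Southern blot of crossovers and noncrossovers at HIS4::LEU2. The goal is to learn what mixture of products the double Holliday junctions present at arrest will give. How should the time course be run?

1. Track an uninduced culture across the assay window. Unless products are flat and breaks near background, follow the remaining steps. Continuing breakage skews Yen1ON's products toward crossovers, so simply inducing would misrepresent the existing junctions.
2. Sporulate a REC104-FRB anchor-away derivative for seven hours, until most cells are fully synapsed. Junctions must form first.
3. Split into 1 µg/mL rapamycin and DMSO. This is the crucial step, because rapamycin brings breaks near background in about an hour.
4. At eight hours, split both into 4 µM β-estradiol and vehicle, so each condition has its own control.
5. Check that products plateau with rapamycin alone, which confirms that the background has stopped.
6. Divide crossover gain by noncrossover gain over hours eight to twelve in the induced rapamycin flask. Expect about one. For DMSO, subtract uninduced gains first, because background noncrossovers can disguise a skew.
7. Compare the ratios as outputs of all active pathways. Log bias that disappears as break-dependent, and bias that remains as mainly due to processing of existing junctions.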